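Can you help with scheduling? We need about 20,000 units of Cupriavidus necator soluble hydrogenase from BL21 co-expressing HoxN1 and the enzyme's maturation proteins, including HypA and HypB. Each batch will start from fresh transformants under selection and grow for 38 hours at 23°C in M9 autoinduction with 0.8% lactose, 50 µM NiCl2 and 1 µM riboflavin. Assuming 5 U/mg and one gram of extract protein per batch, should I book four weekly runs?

Plasmid loss over a long campaign would be many people's first thought, but fresh transformants under selection answer that.

Your arithmetic, however, pairs an activity reached at one supplement level with a recipe that uses another. A benchmark only holds under its own conditions, and raising a cofactor dose can move the output in either direction.

The 4–7 U/mg expected of a permease strain goes with about 1 µM nickel. Your 50 µM falls in the 25–100 µM range where this system loses substantial activity and grows less well, possibly through toxicity, though that is unproven. Both your units per milligram and your protein per batch are therefore likely to be overestimates, and four runs could leave you well short.

Your dose would be reasonable for the IPTG-induced regulatory hydrogenase, which can improve up to 100 µM even with a transporter. We don't know why the two differ. With the soluble enzyme, extra nickel is useful as a partial rescue when HypA and HypB are absent, and you have both.

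Labs don't all agree on the optimum, so book a pilot week ahead of production. Run small triplicate cultures at 0, 0.3, 1, 5, 25, 100 and 500 µM and record their growth. Lyse under argon with 50 mM succinate, and assay hydrogen-dependent NAD+ reduction with 5 µM NADH present. Pick the lowest dose that gives top specific activity, probably near 1 µM, and calculate the number of runs from the units per litre you measure there.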